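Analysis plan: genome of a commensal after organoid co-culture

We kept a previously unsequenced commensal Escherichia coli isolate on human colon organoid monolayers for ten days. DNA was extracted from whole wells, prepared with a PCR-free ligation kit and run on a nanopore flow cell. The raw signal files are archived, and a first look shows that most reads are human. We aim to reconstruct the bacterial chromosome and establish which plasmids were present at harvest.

A read will enter the main assembly only if it both fails to align to human and carries Dam methylation. Failure to align is insufficient, because human repeats and probably poor reads also fail. These inflate apparent depth, tangle contigs and can assemble into false plasmids. E. coli marks its Dam sites with 6-methyladenine (6mA), whereas human cells lack Dam, and the mark can be called without a bacterial reference. We will not use Dcm cytosine calls, which are more vulnerable to basecalling errors.

1. We will basecall with a 6mA model matched to the flow cell, keeping BAM files so that the MM and ML tags survive.
2. We will align to a complete human genome, including mitochondria, and reserve the aligned reads as negative controls.
3. We will locate Dam sites in each read's own sequence, expecting about one per 256 bases. Probabilities above 0.8 will count as methylated, those below 0.2 as unmethylated, and the rest as uncalled.
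4. Each read's score will be its methylated sites divided by its called sites.
5. We will initially require three called sites and a score of at least 0.5. After plotting human and non-human scores, we will move the cutoff to the valley below the methylated peak, where almost no human reads pass.
6. We will estimate depth as selected bases divided by 5 Mb, subsample afterwards if needed, and assemble.
7. We will check for a simple graph and the dam gene. Every plasmid must be methylated and must not match human repeats.
8. Because short or site-poor plasmids can fail selection, any claim of absence will require a search of rejected reads and PCR.

These thresholds are unvalidated, and support for the approach is narrow and comes from older pores. We will therefore also assemble all non-human reads, and a random subset of them matched in size to our selection, to measure the benefit in our data.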